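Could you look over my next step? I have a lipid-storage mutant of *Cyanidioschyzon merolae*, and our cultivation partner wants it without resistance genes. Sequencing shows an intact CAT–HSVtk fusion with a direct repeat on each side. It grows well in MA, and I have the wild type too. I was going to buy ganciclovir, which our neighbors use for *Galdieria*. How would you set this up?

Buy 5-fluoro-2′-deoxyuridine (floxuridine) instead. Success with ganciclovir does not reliably cross genera: it leaves marker-bearing *Cyanidiococcus* dividing, so rare recombinants get swamped.

Start at 10 µg/mL in MA lacking chloramphenicol. The approach works in your species, but that dose was set in *Cyanidiococcus*, so also test zero, half and double on mutant and wild type. Choose whichever kills most mutant cells by day 7 while wild type lives. Keep that culture for regrowth around day 21, then verify clones by PCR and restored chloramphenicol sensitivity.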